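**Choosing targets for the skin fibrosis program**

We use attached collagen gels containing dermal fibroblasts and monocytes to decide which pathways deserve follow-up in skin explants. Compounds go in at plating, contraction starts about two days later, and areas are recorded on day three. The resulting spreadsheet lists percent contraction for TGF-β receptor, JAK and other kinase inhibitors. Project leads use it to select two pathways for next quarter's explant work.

Retest apparently inactive compounds with a delayed first dose before dropping any pathway.

1. Dose separate gels at 0 h or 24 h, with matched vehicle. JAK inhibition can fail early yet work later, while TGF-β receptor inhibition can do the reverse.
2. Add into the existing medium before contraction starts, to preserve secreted signals.
3. Shortlist using both schedules against donor-matched vehicle, because plating-only rankings can discard useful targets.
4. Before rejecting a pathway, confirm target suppression and consider other times, since evidence for 24 h is limited.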